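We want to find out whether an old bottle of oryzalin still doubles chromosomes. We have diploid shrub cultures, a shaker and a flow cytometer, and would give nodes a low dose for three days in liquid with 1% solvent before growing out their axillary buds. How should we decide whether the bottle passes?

Your test applies a whole procedure to judge one ingredient, and the burden of a procedure can imitate that ingredient. In fruit flies, overproducing an enzyme in clock cells can shift activity between day and night, but so can unrelated proteins, possibly because making them strains the cells.

Your burden is three days of agitation in solvent, and if that doubles a few shoots, a dead bottle could pass.

Such handling can give tetraploids and mixoploids without any drug, even from diploid axillary buds, though this is known from just one species. So shake about 60 nodes with the oryzalin and 60 with solvent alone, allowing extra for deaths. Record survival, and measure ploidy in one shoot per survivor in both groups. Pass the bottle only if its yield exceeds the control's by Fisher's exact test.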